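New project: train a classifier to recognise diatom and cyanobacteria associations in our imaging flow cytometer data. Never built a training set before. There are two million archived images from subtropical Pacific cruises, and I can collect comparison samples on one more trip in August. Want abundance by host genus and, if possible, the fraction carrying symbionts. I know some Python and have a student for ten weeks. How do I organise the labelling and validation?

I'd fine-tune a pretrained network for host genus and treat symbiont status as a separate question. First check whether your images show symbionts at all. Richelia inside Hemiaulus is often invisible in brightfield, and in H. hauckii blooms near 30°N in the North Pacific it can fluoresce only red, like the chloroplasts, so even a phycoerythrin channel may miss it. That fraction will probably have to come from microscopy.

1. In week one, browse images across cruises and write an illustrated labelling guide. Include Hemiaulus, Rhizosolenia, Chaetoceros, lookalikes, detritus and "other". Score symbionts as visible, not visible or unscorable, and record cells per chain.

2. Split the data by cruise before training, since images from the same sample inflate accuracy. Reserve one or two cruises for testing and another for tuning.

3. Spend weeks two to five labelling, aiming for 500 to 1,000 images per host genus and several thousand nontargets. EcoTaxa speeds this up by suggesting labels to confirm in batches. Label 300 independently yourself and resolve disagreements early.

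4. In weeks six to eight, train a ResNet-18 or ResNet-50 in PyTorch, using flips, rotations and class weighting. Pad images to square so chains aren't distorted. Correct the predictions and retrain two or three times.

5. Use the last fortnight to test on fully labelled, randomly chosen samples from the reserved cruises. Report precision and recall by genus, and compare automated with manual cells per litre, using the volume actually imaged.

In August, pair instrument runs with microscopy from the same Niskin bottles for 20 to 30 samples. Gently filter 1 to 2 litres onto 5 µm polycarbonate membranes and score about 100 hosts per genus under blue and green excitation, giving the symbiotic fraction to about ten percentage points. This also reveals whether the intake screen loses long chains. Pool instrument runs where hosts are scarce. Filters can hide red symbionts, so also gently crush live, net-caught H. hauckii on glass and score trichomes with a terminal heterocyst under epifluorescence, whatever their colour. Use that fraction if the two disagree.

If the classifier finds only a few thousand hosts, verify them all and score symbionts by hand, remembering that "not visible" doesn't mean absent. That will be quicker and more reliable than training a second model.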